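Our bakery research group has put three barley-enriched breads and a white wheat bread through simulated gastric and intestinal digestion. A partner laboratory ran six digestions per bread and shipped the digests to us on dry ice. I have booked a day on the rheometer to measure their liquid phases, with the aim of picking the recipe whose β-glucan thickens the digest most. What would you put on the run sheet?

The most important entry is a heating step. Your digests arrived frozen, and β-glucan can lose practically all its apparent thickening through freezing and thawing. A good barley recipe could therefore look like white bread.

Thaw and mix each digest, save some whole, and centrifuge the rest (12,000 × g, 10 minutes). Fill two tubes with supernatant. Seal one, give it 10 minutes at 80°C, then mix and cool it. Run both at 20°C and 129 s⁻¹ and record both results. Do this for the wheat bread too, as heat can thicken controls. Rank recipes by heated barley viscosity minus heated wheat viscosity.

Bread digests may contain residual starch, so add lichenase to a heated, cooled aliquot. A drop toward the wheat value points to β-glucan.

This approach rests on limited evidence from animal digesta, and it measures the thickening you can recover. Ask your partners to read a few new digests immediately and ship the remainder frozen. Dividing your readings by theirs, under matched conditions, will show how well it works for bread.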